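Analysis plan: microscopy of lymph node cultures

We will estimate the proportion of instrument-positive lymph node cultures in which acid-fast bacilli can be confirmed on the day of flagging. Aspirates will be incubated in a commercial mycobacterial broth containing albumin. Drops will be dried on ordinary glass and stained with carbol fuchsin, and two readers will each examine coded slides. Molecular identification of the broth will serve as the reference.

The primary estimate will come from smears given both heat and UV-C. Relying on heat would lose about a third of the true confirmations, whereas adding irradiation recovers almost all of them. UV-C also renders the broth's albumin a film that remains after staining. If the likeliest explanation is right and this film secures the cells, a slide that washes clear deserves particular suspicion, so readers will record whether a haze remains.

After air-drying and 2 hours at 65°C, slides will lie uncovered, smear upward, in a crosslinker. The provisional exposure will be 10 minutes at about 3.5 mW/cm². They will be handled as potentially viable throughout.

Before fixing that setting, we will count 100 fields on duplicate smears of known positive broth, one irradiated and one shielded with paper. Loss of both smears will prompt a review of lamp output and albumin content. Uninoculated medium will accompany each batch, since treated slides can retain more debris and contaminants.

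We will report the confirmed proportion with a 95% binomial interval and tabulate it against molecular identification. Any slide that misses its UV-C exposure will be remade before entering the analysis.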